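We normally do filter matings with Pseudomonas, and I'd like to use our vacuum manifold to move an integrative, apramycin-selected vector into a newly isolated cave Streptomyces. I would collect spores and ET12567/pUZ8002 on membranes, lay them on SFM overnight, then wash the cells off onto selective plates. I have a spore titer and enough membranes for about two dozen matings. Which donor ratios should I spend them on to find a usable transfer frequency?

Spend them on media and donors first. Cells on a membrane still feed on the agar beneath, and an unsuitable agar can leave an entire ratio series blank even though the recipient grows. Casein starch agar can succeed where SFM fails outright. Support for this is limited and comes from direct plating, so include a membrane-free mating on each medium.

Start by making casein starch agar, which takes 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar in a liter at pH 7. Compare week-old cultures on this, SFM and ISP4 at 30, 35 and 40 °C, and harvest whichever sporulates best. Mate on both SFM and casein starch regardless, adding ISP4 if it won. Supplement each with 10 mM MgCl₂.

Next, prepare washed cells of your donor and of S17-1 carrying the vector. Not every Streptomyces rejects methylated DNA, and S17-1 can be better by an order of magnitude.

Heat-shock the spores for ten minutes at 50 °C and pregerminate in broth for two hours at 37 °C. Load either 10⁷ or 10⁸ with 10⁷–10⁸ donor cells. Two agars, two donors and two spore doses use eight membranes, so you can duplicate them and still run a plasmid-free control on each agar.

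After 14–20 hours at 30 °C, recover the cells onto matching agar containing nalidixic acid and apramycin. Try 50 µg/mL each, once you have tested those levels on the isolate. Watch for ten days or more. Magnesium can make exconjugants creamy and sporeless, so transfer odd colonies to selective plates lacking added magnesium or calcium before judging them.

Finally, report colony numbers alongside frequency, meaning exconjugants divided by recipient colony-forming units. Controls should be blank, and PCR should detect both junctions but no empty attachment site. Should yields remain low, switch to homogenized young mycelium with 60 mM CaCl₂ and omit the heating.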